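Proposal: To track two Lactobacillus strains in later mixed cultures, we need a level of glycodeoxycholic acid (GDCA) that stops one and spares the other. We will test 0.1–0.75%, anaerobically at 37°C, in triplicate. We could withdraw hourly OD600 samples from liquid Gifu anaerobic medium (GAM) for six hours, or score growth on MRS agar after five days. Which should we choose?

Review: The faster option depends on drawing a fair sample from the same tube again and again. That works only while the contents stay fluid. If an additive slowly changes a medium's consistency, a tube can be flawless when prepared and yet yield later samples that no longer represent it.

The additive of concern here is GDCA, and your series starts at the very level where trouble has been reported. Thickening could shift the readings either way, so you might choose a concentration that seems to separate the strains and does nothing of the sort.

GAM with 0.1% GDCA can gradually turn solid. The evidence is thin and the cause unknown, but higher levels can't be presumed safe. A six-hour broth assay is workable at 0.05%, which is below your range. Taurodeoxycholic acid remains usable at 0.1% despite having the same deoxycholate core, as do glycocholic and taurocholic acids, but none of them would tell you about GDCA. I therefore recommend the agar. Pour MRS plates spanning 0.1–0.75% GDCA, include a bile-free plate, and incubate anaerobically for five days. Find each strain's minimum inhibitory concentration, and if they differ, select a level that prevents growth of only the more sensitive strain.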